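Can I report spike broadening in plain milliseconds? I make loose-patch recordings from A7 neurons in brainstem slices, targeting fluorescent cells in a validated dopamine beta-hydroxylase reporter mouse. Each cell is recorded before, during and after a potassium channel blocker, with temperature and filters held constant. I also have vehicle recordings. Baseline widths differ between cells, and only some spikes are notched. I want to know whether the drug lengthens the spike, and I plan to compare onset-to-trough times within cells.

Yes, your paired comparison in milliseconds is the right analysis.

Absolute duration causes trouble when someone uses it to pick noradrenergic neurons out of unidentified pontine units. A uniformly slow spike from another cell type can then pass the cutoff. In that setting, it helps to divide onset-to-trough time by onset-to-zero-crossing time and provisionally shortlist cells above about 1.7.

Your cells were chosen by their reporter fluorescence, so the waveform has no identifying to do. Duration is simply the outcome you care about. In fact, taking that ratio could hide your effect, because it would stay constant if the drug stretched both phases by the same factor.

Average the spikes for each cell in each condition, using the same onset definition throughout. Subtract baseline duration from duration in the drug, and report the mean change with a confidence interval, accounting for cells from the same mouse. Compare that change with vehicle, and show whether it reverses on washout. Keep both notched and smooth spikes in the sample, whatever their starting width.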